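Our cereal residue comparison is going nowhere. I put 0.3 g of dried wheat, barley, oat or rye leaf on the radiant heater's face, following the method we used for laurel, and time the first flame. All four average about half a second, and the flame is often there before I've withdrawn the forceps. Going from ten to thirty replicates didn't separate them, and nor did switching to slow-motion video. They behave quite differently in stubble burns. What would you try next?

I'd reduce the heat reaching the leaves. A setting that suits laurel ignites thin, dry cereal leaf almost on contact, so you're mostly timing your own hand, which neither replicates nor faster video can fix.

Put the sample on 2 mm steel mesh about 1 cm above the face, aiming for 370 to 400 °C at the empty mesh, or lower the power until the face is near 400 °C. If the leaves merely char, lower the mesh or add a small pilot flame at a fixed position. Load behind a metal shutter and start timing as you withdraw it. Heaters differ, so try a few heights or settings with five samples each. A second to a few seconds is enough on video, provided ignition is reliable and clearly slower than your handling. Then use one setting for all four cereals. Condition them together beforehand so that moisture is comparable, and ten replicates should be enough to start.

If they still overlap, their leaves probably do ignite much alike. Stubble is mostly stem, and differences in field burns can come from fuel load, packing and moisture. In that case, burn whole residue in a metal tray about a metre long, starting around 400 g per square metre. Light one end and record spread rate, flame height and fraction consumed. Compare the cereals at equal load and depth first, then at their own field loads and arrangements. If explaining the stubble burns is your main aim, I'd go straight to the trays.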